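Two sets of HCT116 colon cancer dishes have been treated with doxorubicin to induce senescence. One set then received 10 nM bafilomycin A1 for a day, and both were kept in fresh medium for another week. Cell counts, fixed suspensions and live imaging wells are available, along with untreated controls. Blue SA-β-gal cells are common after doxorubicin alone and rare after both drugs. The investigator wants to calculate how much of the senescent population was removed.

A blue cell needs working lysosomal β-galactosidase. Ignoring background, blue fraction = senescent fraction × probability of staining. Bafilomycin can hold that probability near zero a week after washout, so any score requiring blue collapses even without cell loss.

Therefore drop that requirement. Count enlarged, p21-positive cells that incorporate no EdU over 24 hours. Alongside this, calculate polyploid cells per dish = fraction of intact singlets above 4C × cell count. These proxies are not well validated, so check that they broadly track staining in the doxorubicin-only dishes.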